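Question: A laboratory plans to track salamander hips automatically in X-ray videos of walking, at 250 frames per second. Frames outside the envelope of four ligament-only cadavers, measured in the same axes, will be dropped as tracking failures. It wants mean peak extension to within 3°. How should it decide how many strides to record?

Model answer: Any sample-size calculation here depends on a filter borrowed from a few other individuals under other conditions. If such a filter cuts into real values, it removes one tail, shifting the mean and often shrinking the apparent variance. More replicates cannot undo that.

The frames at risk are the extension peaks themselves. The laboratory could record too few strides and obtain a precise underestimate.

A cadaver envelope cannot define valid living poses. Walking can surpass it by some 20° of hip extension, and cadavers can vary by over 40°, though data are few and the cause is uncertain. The laboratory should first film several animals, judging tracking by the fit of bones to both X-ray views and keeping good frames wherever they fall. It should then calculate the numbers of animals and strides from the variance in those unclipped peaks.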